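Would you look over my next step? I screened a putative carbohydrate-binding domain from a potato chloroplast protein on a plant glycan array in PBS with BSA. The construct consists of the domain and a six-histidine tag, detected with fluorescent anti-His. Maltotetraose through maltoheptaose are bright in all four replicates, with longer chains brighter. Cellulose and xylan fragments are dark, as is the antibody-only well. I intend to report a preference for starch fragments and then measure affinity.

Your interpretation is sound. Bright maltodextrin spots are suspect when a protein is fused to maltose-binding protein, because that tag binds them itself and can stay bound even in 10 mM maltose. Such fusions call for maltotriose in the binding buffer and washes. Your construct carries only a histidine tag, which has no maltodextrin-binding site, and your antibody gives no signal alone. You can credit the potato domain and keep your buffer as it is. Routinely adding a competing sugar would only risk suppressing the binding you want to study.

Repeat the array at several protein concentrations, preferably with an independent preparation, and keep the scanner below saturation. Subtract local background and report the mean and spread of the four spots for each glycan. Describe the chain-length trend as relative binding, since spot density and presentation also affect brightness.

For affinity, titrate maltoheptaose into the domain by isothermal titration calorimetry, with both in matched buffer and a ligand-into-buffer blank. Repeating this with maltotetraose will show whether the preference for longer chains holds in solution.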